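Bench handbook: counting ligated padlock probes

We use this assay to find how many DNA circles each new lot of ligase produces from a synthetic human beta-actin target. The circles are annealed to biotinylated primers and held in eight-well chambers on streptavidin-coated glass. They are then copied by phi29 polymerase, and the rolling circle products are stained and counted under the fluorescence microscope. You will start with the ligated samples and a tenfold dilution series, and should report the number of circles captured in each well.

1. Capture for two hours at 37 °C in 5 mM Tris (pH 7.5), 1 M NaCl, 0.5 mM EDTA and 0.05% Tween-20, then wash twice. About half binds, whereas drying samples on leaves nearly all undetected.
2. **Amplify in 15% PEG 4000.** This matters most. Plain buffer gives faint, sprawling products that get missed or split, while PEG gives about one bright, round spot per captured circle. Compaction oligonucleotides work far less well. Mix 15 µl of 50% PEG 4000, 5 µl of 10× phi29 buffer, 1.25 µl of 10 mM dNTPs, 1 µl of 10 U/µl polymerase and 27.75 µl of water.
3. Incubate for two hours at 37 °C, sealed and humidified to prevent drying. Wash twice.
4. Stain for ten minutes at 37 °C with 100 nM detection oligonucleotide in capture buffer containing 10% dextran sulfate. PEG is unnecessary now because the shape persists.
5. Wash, image at least three fields at 20×, and multiply the mean count by well area over field area. Calibrate capture losses separately, since unbound circles give no spots.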